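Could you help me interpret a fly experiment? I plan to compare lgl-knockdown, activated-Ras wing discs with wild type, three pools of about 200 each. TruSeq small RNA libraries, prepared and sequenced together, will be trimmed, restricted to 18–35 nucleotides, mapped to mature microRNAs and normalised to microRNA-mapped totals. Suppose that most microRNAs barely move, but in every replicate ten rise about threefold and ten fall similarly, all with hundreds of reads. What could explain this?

Fly 2S rRNA is 30 nucleotides long, so it falls inside your size window and can consume many reads. It is excluded from your microRNA totals, however, and hundreds of reads per candidate give adequate depth. Could ligation bias or normalisation create the pattern? Ligation preferences depend on sequence and largely cancel when you compare the same microRNA across libraries prepared together. A distorted total would shift everything in one direction, whereas most of yours stay put.

The likely explanation is a real change in those twenty microRNAs. Ras–MAPK signalling, JNK and Yorkie activation after polarity loss, and failed differentiation could all contribute, by altering expression within cells or the mix of cells in the disc.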